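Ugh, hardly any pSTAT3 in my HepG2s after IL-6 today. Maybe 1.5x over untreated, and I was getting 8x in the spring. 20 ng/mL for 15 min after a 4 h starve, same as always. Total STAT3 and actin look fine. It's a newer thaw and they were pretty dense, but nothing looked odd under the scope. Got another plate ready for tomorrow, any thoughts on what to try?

I'd suspect the IL-6 first if it's the spring stock, with density a close second. Tomorrow, compare your current IL-6 with a fresh or borrowed aliquot at 20 ng/mL for 15 minutes, plus untreated and 100 ng/mL wells. If that plate is dense too, reseed some today for about 70% confluence. Lyse with fresh phosphatase inhibitors, and run a spring lysate if you have one to check detection.

If fresh IL-6 fixes it, replace the stock, and if only sparser cells respond, seed lighter. If neither helps, test for mycoplasma and thaw an earlier vial.

Check today's untreated lane too. Crowding can raise basal pSTAT3 and flatten the fold change, so a stronger band there would put density first.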